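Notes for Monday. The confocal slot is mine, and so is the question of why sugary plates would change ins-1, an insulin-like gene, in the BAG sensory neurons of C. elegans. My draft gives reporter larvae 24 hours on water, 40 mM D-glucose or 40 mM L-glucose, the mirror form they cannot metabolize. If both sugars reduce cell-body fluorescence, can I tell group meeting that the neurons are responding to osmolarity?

No, that would assume L-glucose does nothing except add solute. In these worm neurons, a day on either glucose at 40 mM lowers the ins-1 reporter, yet equimolar sorbitol, a sugar alcohol, does not. My draft would have me calling a nonosmotic drop osmotic.

I need sorbitol in the same batch, with confidence intervals for each glucose against both it and water. A nonsignificant sorbitol effect alone won't do. If L-glucose differs from both, I won't subtract it, and sorbitol becomes my osmotic reference. I'm adding 40 mM sorbitol plates today.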